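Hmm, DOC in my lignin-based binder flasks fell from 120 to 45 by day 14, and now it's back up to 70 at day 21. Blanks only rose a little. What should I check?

My best bet is that lignin adsorbed onto the sludge and is now coming back off, so the earlier fall wasn't all biodegradation. Check these in order:

1. Rerun the day 14 and 21 filtrates together with a standard, confirming identical filtration and inorganic carbon removal.
2. Compare their absorbance at 280 nm at matched pH. A rise tracking DOC points to returning lignin or its fragments.
3. Check flask pH, since a rise redissolves lignin. Keep it between 6.5 and 8.
4. Look for cloudy liquid and disintegrating flocs. The binder could be killing sludge, which blanks wouldn't show.
5. Check liquid levels, and replace evaporation before sampling.

Continue to day 28 and report the whole curve as DOC removal. Whether or not the rebound holds, use CO2 evolution or respirometry, with DOC from the same flasks, to establish how much really degraded. Even a clean three-hour adsorption check can't exclude lignin or its fragments sticking later.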